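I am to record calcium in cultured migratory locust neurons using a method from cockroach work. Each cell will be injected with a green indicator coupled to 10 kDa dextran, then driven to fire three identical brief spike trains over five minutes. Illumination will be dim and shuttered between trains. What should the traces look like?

Bleaching comes to mind first, but so little light should cause little of it.

Then there's the borrowed reporter, which will understate activity if these cells put it in the wrong place. Good Cas13 guide RNAs look useless when they sit in the nucleus while their targets are cytoplasmic. Locust neurons do remove several ester-loaded calcium dyes from the cytosol, leaving weak, fading signals.

But such rapid removal needs a small dye that can cross membranes or be carried over them. Mine goes straight into the cytosol attached to a bulky polymer, which keeps it there over these few minutes. I'll follow the method as written, and expect three similar rises, each decaying towards a steady baseline.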